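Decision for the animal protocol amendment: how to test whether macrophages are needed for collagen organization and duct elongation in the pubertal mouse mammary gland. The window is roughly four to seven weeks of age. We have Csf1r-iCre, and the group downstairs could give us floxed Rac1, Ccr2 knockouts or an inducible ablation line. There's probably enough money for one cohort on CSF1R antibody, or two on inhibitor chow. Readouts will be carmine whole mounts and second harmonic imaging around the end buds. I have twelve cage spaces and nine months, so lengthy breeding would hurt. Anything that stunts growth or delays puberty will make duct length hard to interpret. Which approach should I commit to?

Commit to CSF1R inhibitor chow in purchased wild-type females, which avoids breeding and buys a repeat cohort. Feed PLX3397 (commonly 290 mg/kg chow) or matched control diet from four to seven weeks, with about ten mice per group across several cages.

First confirm mammary depletion by F4/80 staining in a few mice after one week. Track weight, vaginal opening and uterine weight, since the drug also inhibits KIT and depletes microglia. Sample the second cohort at five to six weeks, while end buds are plentiful, using opposite fourth glands for carmine and collagen imaging.

If the pilot shows poor depletion or slowed growth, move the remaining money to the more selective antibody. Ccr2 knockouts spare many resident macrophages, Rac1 deletion tests a different question, and ablation lines risk toxicity over three weeks.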